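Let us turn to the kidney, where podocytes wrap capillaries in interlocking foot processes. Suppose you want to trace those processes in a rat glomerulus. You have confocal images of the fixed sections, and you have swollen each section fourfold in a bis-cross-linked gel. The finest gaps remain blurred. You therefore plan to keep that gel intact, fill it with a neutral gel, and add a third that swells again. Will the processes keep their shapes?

That depends partly on whether the three meshes can shift past one another. Think of bis as having two hands. When a gel sets, some molecules are left with one hand free, an unreacted vinyl group. Simply pour in the next gel, and those hands can grab its growing chains. We expect meshes tied together like that to open less fully or less evenly.

Can we wash the hands away? No, they belong to the polymer. We quench them instead, by supplying radicals without monomer. Bathe the gel in pure water with 0.2% ammonium persulfate and 0.2% TEMED, gently agitated at 37 °C for two and a half hours. Clear the initiator with half an hour in water at that temperature, then half an hour at room temperature.

Now cast your neutral gel. What have you just created? You have more free hands! So quench and wash again before the third casting, checking that any dyes survive.

How much you gain remains unsettled. Prepare neighboring sections with and without quenching, overlay each on its starting image, and examine magnification, deformation and whether the foot processes remain continuous.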